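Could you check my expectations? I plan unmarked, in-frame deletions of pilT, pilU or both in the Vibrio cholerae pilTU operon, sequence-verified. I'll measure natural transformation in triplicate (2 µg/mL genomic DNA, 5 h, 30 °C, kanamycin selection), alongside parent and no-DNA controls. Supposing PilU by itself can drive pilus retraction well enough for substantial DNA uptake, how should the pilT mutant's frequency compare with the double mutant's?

Let's trace the DNA from the tube to a colony. Some is degraded outside the cells, and some binds competence pili. Retraction brings it across the outer membrane, ComEA holds it in the periplasm, and one strand enters the cytoplasm. Only a fraction recombines to give kanamycin resistance, and we divide those colonies by total viable counts. Both mutants share the downstream machinery, so those losses should largely cancel, leaving retraction as the difference.

That depends on our pilT mutant still making PilU. Since pilU lies downstream, could we have silenced it and effectively built two double mutants? We would need to lose most of its expression to erase the contrast. An unmarked, in-frame, sequence-verified deletion introduces no terminator or premature stop and retains the operon promoter. Provided it spares the pilU ribosome-binding site, which we can check in the sequence, severe polarity is unlikely.

Could the double mutant take up enough DNA to hide the difference? Pili can retract occasionally without either motor, so we may see some real transformants. However, that route is inefficient and would have to rival the substantial uptake we're supposing for PilU. With competence induced, five hours with 2 µg/mL DNA should separate the two well. The parent shows us the available range, and the no-DNA plates show spontaneous resistance.

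Under your supposition, then, the pilT mutant should transform at a clearly higher frequency than the double mutant, plausibly by orders of magnitude as a rough expectation, although it needn't reach the parent's level. The double mutant should be very low or below detection, and the pilU mutant should be near the parent because it retains PilT. If we instead found the pilT and double mutants equally low, that would argue against PilU driving substantial uptake by itself.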